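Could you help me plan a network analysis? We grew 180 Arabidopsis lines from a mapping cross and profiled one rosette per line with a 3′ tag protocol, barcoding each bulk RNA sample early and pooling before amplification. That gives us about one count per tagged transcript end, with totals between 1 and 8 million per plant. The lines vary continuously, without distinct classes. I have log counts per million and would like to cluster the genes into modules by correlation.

Before you cluster, I would check what counts per million has left behind. Tag counting still gives totals that individual genes need not follow proportionally. After division, genes that outpace the total slope upward with depth, and those that lag slope downward. Each set can masquerade as a module, while true partners with opposite slopes get separated. Pooled preparation and a tidy PCA do not rule this out.

First, sum the filtered raw counts for each plant and take the log, L. Then make a histogram of all the genes' Spearman correlations with L, using your normalized values. With 180 lines, around 95% belong within ±2/√180, or ±0.15. How much your protocol departs from that is something only this check will tell us.

If the histogram fits, cluster as planned. If it is too wide or shifted, regress each gene's log expression on L and build the network from the residuals. That is a reasonable choice when there are no homogeneous groups for pseudo-replicates.

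Finally, see whether L tracks traits such as rosette size, because the regression would remove that biology too. Check that familiar modules survive.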